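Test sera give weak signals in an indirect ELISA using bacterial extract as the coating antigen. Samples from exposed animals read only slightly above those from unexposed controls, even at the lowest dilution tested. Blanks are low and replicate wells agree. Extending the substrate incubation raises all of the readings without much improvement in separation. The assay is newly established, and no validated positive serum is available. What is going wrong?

Most likely, too little of the antigen that the animals responded to is on the plate, although without a positive control you can't yet exclude poor detection or a weak response. Longer development amplifies specific and nonspecific binding together, so it won't help.

I would consider these causes, in order:

1. The extract lacks the relevant antigens. Bacteria in rich broth may barely express what they make in a host, and clarified lysates lose secreted and insoluble material. Compare whole cells, an envelope fraction and concentrated supernatant, including cultures grown under host-like conditions such as iron limitation or biofilm.
2. The extract coats poorly, especially if it contains detergent. Use a detergent-free sonicate at 1 to 20 µg/mL in carbonate buffer, pH 9.6, overnight at 4°C on high-binding plates.
3. The conjugate is weak or mismatched. Check its species and isotype specificity, then titrate it.
4. The animals have little antibody. Confirm exposure and compare baseline sera with bleeds taken three to four weeks afterward. Try IgM for early samples or IgA after mucosal exposure.
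5. Cross-reactive antibodies mask the difference. If controls read well above blanks, try a casein diluent and preabsorb the sera with an unrelated bacterium.

To tell these apart quickly, first coat a few wells with normal IgG from your species, which should give a strong signal if the conjugate and substrate work. Then test exposed and control pools on a dot blot of the extract and whole cells. Good separation on the extract points to poor plate coating, while separation only on whole cells points to extraction losses. If neither separates, try cells grown under host-like conditions or stain infected tissue before concluding that the animals haven't responded.

If crude preparations still fail, move to a known immunogenic protein or polysaccharide. Serum raised against killed bacteria makes a useful running control, but it won't prove that your extract contains the antigens expressed during infection.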